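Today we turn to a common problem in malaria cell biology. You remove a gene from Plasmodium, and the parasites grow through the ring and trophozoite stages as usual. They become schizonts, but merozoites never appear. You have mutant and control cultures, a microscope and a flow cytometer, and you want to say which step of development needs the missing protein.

The usual approach is to count fluorescent DNA spots and call them nuclei, which can hide a failed final division. Plasmodium segregates its chromosomes inside an intact envelope, and the last nuclear division accompanies segmentation. One arrested nucleus can therefore show two spots, however sharp your image.

So count twice. Count nuclear bodies on Giemsa smears every two hours until after controls mature, noting merozoites separately. At the same late time point, stain an aliquot with Hoechst 33342 for ten minutes at 37°C and count "Hoechst foci". Use identical bins, with a top bin that generally requires the final division, and compare mutant with control within each stain. Measure DNA content by flow cytometry too.

Two low counts suggest incomplete replication if DNA is low, or impaired segregation if it is normal. Normal values throughout point to segmentation. But normal DNA and many foci with few Giemsa nuclei suggest that the final division failed.

The evidence for that reading is thin, and Giemsa can merge crowded nuclei. Report both counts, and image the envelope before you commit.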